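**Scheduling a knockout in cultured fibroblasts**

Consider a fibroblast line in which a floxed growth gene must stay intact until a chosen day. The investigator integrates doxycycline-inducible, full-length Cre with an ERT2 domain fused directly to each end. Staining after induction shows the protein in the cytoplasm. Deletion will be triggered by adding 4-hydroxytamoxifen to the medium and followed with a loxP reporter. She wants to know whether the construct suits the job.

Most people would keep ERT2 on both ends to minimise background and go straight to a dose titration. Here that is the right course.

Flanking becomes a concern when Cre must be cut loose by light. With a photocleavable PhoCl between Cre and each anchor, stable inducible cells can photoconvert without recombining, possibly because both junctions have to separate. That situation calls for one PhoCl followed by two tandem ERT2 domains.

This investigator's trigger is 4-hydroxytamoxifen. The ligand binds ERT2 and allows the intact fusion to enter the nucleus, so nothing has to be cleaved. ERT2-Cre-ERT2 is an established choice for tight drug control, and there is no reason to rearrange it.

She should induce with doxycycline, titrate the ligand, and include untreated, doxycycline-only and ligand-only cultures. After allowing several days for the reporter to accumulate, she can count switched cells and confirm deletion of the growth gene by PCR. She should then adopt the mildest treatment that gives enough deletion with acceptable background.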